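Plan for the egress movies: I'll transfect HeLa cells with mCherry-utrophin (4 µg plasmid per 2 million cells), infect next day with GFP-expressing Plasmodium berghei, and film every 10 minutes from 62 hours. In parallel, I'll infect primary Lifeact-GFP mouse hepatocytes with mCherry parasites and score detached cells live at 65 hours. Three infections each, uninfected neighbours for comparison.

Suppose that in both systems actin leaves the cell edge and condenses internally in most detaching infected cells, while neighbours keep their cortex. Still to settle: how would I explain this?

The explanation is that the host actin cortex separates from the plasma membrane and collapses inward as the parasite exits. The likely cause is loss of the links between membrane and cortex after the parasitophorous vacuole ruptures. An untethered network would retract, and losing its anchorage would help the cell detach and leave a pliable membrane from which merosomes can bud.

Could the reporters be producing this? Utrophin and Lifeact probes can both stabilise or bundle actin at high expression. However, that would also affect reporter-positive uninfected neighbours, and those keep their cortex. An artefact would have to appear selectively in detaching infected cells, with two unrelated probes, on different fluorophores, in both transfected HeLa cells and transgenic primary hepatocytes. That is too unlikely to change the interpretation. Swapping the colours also argues against parasite fluorescence being mistaken for the internal actin signal.

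For the analysis, I will report the fraction of detaching cells with internalised actin in each of the three infections, alongside edge-to-interior intensity ratios for infected cells and their neighbours. The HeLa movies will give the order of events to within about 10 minutes, and the 65-hour hepatocyte scores will show that the same end state occurs in the natural host cell type.

I will describe this as egress-associated collapse of the host cortex, with cleavage of linker proteins or loss of their membrane lipid anchors as candidate mechanisms.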